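Can identical treatment be unfair? Membranes for electrical recording are formed across an oiled hole. Pure lipid seals with or without silicone oil in the pretreatment, but a lipid-polymer blend can leak with it, for reasons still unknown. An apparent defect in a material may therefore be a mismatch with the shared preparation.

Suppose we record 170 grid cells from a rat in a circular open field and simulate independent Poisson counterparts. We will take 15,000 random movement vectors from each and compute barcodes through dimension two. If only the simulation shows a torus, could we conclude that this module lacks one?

One procedure is serving two different sources, so either could fail merely because the procedure suits the other.

| Membranes | Grid cells |
|---|---|
| Silicone pretreatment | Random sampling |
| Lipid seals | Poisson torus appears |
| Blend leaks | Recorded torus fades |
| Polymer is blamed | Module is declared non-toroidal |

That conclusion would be unsafe. Recordings largely lose their torus in random samples and display it in their most active vectors, probably because shared oscillations make those moments reliable. Plain Poisson cells have the reverse preference.

Plain hexadecane suits both membranes, but neither sampling rule suits both datasets. Analyse each with 15,000 random and 15,000 top-activity vectors, and include an oscillation-modulated simulation, which should track the recording. Report all the results, and never declare a torus absent from the unfavourable rule alone.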